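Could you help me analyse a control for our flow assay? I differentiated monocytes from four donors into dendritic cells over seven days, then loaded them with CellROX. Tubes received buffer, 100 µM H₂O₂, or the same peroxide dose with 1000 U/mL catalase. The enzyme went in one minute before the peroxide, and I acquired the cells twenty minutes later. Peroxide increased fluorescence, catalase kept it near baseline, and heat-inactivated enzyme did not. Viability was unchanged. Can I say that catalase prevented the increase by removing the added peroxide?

Yes, that is the right reading. Catalase becomes harder to interpret when monocytes spend days differentiating in it, because they can end up with a higher intracellular oxidant signal, apparently by making more themselves. Your cells had finished differentiating before they met the enzyme, one minute ahead of the challenge. That prolonged adaptation cannot have occurred, so use the ordinary paired analysis.

1. Gate on live single cells and subtract the appropriate unstained median from each stained median.
2. For each donor, calculate the fraction of the response prevented as (peroxide alone − peroxide with catalase)/(peroxide alone − buffer). A value near 1 means almost complete protection.
3. Repeat the calculation for heat-inactivated enzyme. Its failure to protect supports a requirement for catalytic activity.
4. Plot all four donors with their conditions connected, treating the donor as the replicate.

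You can write that catalase prevented the acute rise in intracellular oxidant signal caused by added H₂O₂. Include the exposure time, and label the axis as CellROX fluorescence, since the dye does not specifically measure H₂O₂.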